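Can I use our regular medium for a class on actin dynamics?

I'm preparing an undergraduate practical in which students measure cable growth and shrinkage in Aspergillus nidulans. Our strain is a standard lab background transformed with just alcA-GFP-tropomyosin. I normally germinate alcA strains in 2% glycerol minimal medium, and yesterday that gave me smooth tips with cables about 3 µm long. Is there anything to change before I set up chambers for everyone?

**Best answer:** No, your usual medium is right. I would change it if your label were Lifeact, since alcA on glycerol makes enough of that actin-stabilizing probe to slow elongation around sixfold. The remedy there is to lower expression with 2% threonine and 0.01% glucose. Your label is tropomyosin, though, and glycerol produces close to its natural amount. The mixture would leave your students without clear cables. Have them take a frame every 100–200 ms for 30–60 s and divide length change by time, scoring growth and shrinkage separately.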